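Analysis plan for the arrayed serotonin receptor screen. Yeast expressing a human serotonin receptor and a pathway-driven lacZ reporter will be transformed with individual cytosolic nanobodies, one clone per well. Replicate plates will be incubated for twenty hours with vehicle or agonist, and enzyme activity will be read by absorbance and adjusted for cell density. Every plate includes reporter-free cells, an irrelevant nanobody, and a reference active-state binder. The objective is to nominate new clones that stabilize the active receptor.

We will set the direction of hit calling from the reference binder's measured effect before scoring any clone. Ranking by percent inhibition alone could reject the strongest stabilizers. In an unsaturated assay, output fold change is approximately surface receptor fold change multiplied by the fraction of signaling retained per receptor. Prolonged coexpression can apparently improve receptor delivery enough to outweigh G protein competition, raising maximal output twofold to more than tenfold without a basal increase. Other pairs inhibit. This applies to wells just as it does to sorted cells.

Calibration. Reference and irrelevant nanobodies, in the screening vector, will undergo a full agonist titration with absorbance kept in the linear range. We will compute R = (binder − background) / (irrelevant control − background), separately at zero and maximal agonist. If basal readings are too near background for a stable ratio, we will compare them directly.

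Direction. A reference R reproducibly above one at maximal agonist will select the upper tail. The cutoff will best separate reference from control wells, relaxed to retain twofold enhancers. An R below one will select the lower tail. If the reference is uninformative, both tails will advance as separate lists.

Basal filter. Enhancers exceeding control baseline on vehicle plates will be removed as possible constitutive activators.

Confirmation. After retransformation, enhancer hits must show unchanged basal output and a reproducible maximal increase, provisionally twofold and adjusted for control variability. Inhibitors must reproduce their decrease.

Mechanism. Surface receptor will be measured with and without nanobody by extracellular split-luciferase complementation. Chaperoning predicts surface gains that track signaling gains, and no change with the irrelevant nanobody.

Validation. All nominees must spare an unrelated receptor and shift agonist affinity.

Limitations. Enhancement has been documented only narrowly, its mechanism rests on correlation, and these selection rules are unproven at library scale. It may be absent if our receptor traffics well, so any construct change will trigger recalibration.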